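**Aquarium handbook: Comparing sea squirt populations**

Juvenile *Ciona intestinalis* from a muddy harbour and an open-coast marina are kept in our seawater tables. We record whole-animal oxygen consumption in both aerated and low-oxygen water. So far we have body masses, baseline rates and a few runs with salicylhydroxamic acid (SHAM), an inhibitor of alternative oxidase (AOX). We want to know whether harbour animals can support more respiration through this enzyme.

Build the comparison on what SHAM removes in the presence of potassium cyanide (KCN). In some intact, unstressed invertebrates, a high dose of either drug alone multiplies consumption by about two or three, while under stress it may do nothing or inhibit. Vehicle minus SHAM therefore cannot be trusted as AOX's share.

1. **Try several doses first, including SHAM with and without KCN.** The evidence is narrow and labs disagree, so establish whether *Ciona* shows stimulation. Take the lowest SHAM dose giving maximal suppression of cyanide-resistant respiration, accepting that it may still stimulate alone. Handle cyanide in a hood, away from acids.
2. **Assign about ten animals each to vehicle, SHAM, KCN and both.** Repeat for every population and oxygen level, since responses may not transfer.
3. **Equalise solvent, pH and exposure time.** Longer hypoxic runs would confound oxygen level with duration.
4. **Subtract an animal-free blank for each treatment.** This removes background consumption, though it misses side reactions that need tissue.
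5. **Compute apparent AOX capacity as rate(KCN) − rate(KCN + SHAM).** This is the main result, because the cytochrome pathway cannot compensate in either group. Give rate(KCN + SHAM) as the residual. Capacity relies on SHAM's specificity and may exceed the vehicle rate. Normal flux requires oxygen isotope discrimination.
6. **Model how drug effects interact with population and oxygen level.** Include mass and run date so that neither masquerades as a site difference.
7. **Present single-drug effects as signed changes from the matching vehicle.** Stimulation, or reductions summing well beyond 100%, rules out pathway percentages. A flat SHAM response may hide opposing effects.
8. **Add catalase if SHAM raises consumption.** A smaller rise would implicate peroxide.
9. **Score siphon responses and oxidative damage.** Harm can occur without a change in respiration. Attributing it to AOX requires a second inhibitor or a knockout.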